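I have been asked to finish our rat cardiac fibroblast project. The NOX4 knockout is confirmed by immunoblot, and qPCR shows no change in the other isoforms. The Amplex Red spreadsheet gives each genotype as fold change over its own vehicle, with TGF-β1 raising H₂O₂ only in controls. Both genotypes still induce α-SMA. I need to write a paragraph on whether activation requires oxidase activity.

Dividing by each genotype's own vehicle erases any baseline difference. These knockouts could be making extra H₂O₂ constantly through NOX1, whose expression can stay flat while its partner p22phox rises. I will first compare all four rates as H₂O₂/(mg protein × hours), then immunoblot p22phox and the other partners. If output is high and flat, I will transiently silence NOX1 in the knockout, requiring both H₂O₂ and α-SMA induction to fall before blaming it. Findings on this compensation are mixed across labs, so I must check it in cardiac cells.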